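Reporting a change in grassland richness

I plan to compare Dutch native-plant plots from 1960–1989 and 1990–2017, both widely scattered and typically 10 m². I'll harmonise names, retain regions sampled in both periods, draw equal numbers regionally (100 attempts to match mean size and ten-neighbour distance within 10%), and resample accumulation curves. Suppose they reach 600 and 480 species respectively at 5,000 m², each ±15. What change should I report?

The 10% matching tolerance leaves room for small differences in plot size and spacing, and both affect accumulation curves. Smaller or more widely separated plots cover more habitats for a given total area, so they pick up species faster.

Could that produce your gap? At 5,000 m² you are pooling about 500 plots, and a 10% size mismatch changes that by about 50. Curves are flattening by then. If richness rises roughly as sampling effort to the power 0.2–0.3, even losing 10% of the area outright would cost only 2–3% of the species, and dividing the same area slightly differently should matter less. A 10% shift in neighbour distance should likewise do little among widely scattered plots drawn equally from the same regions. Neither comes close to explaining 120 species.

Report a 20% decline in native grassland richness at 5,000 m² of cumulative sampled area, from 600 species in 1960–1989 to 480 in 1990–2017. Treating the two ±15 uncertainties as independent, that is 120 ± 21 fewer species, or about 20 ± 3%.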